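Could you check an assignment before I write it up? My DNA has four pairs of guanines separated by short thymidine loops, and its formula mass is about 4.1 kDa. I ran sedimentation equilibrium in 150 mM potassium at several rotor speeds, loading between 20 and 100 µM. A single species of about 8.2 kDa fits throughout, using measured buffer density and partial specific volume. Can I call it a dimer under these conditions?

Yes. Divide the fitted mass by the strand mass, which gives two, and report a dimer.

False dimers arise with these DNAs when strand number is inferred from native gel mobility. Loop topology can make a two-tetrad monomer travel behind the unfolded strand, where multimers also run. Your number comes from sedimentation equilibrium, in which the concentration profile depends on buoyant mass. Shape affects how quickly equilibrium is reached, but it does not set the final profile, so an unusual monomer fold cannot double your answer.

Finish the analysis in the normal way. Confirm that successive scans overlap at each speed, fit all speeds and loadings together, and show that the residuals have no systematic trend. Give the temperature, density and partial specific volume alongside the mass and its uncertainty. A few bound potassium ions are far too light to change the count.

State that the DNA is dimeric at loadings of 20 to 100 µM in this buffer, since it could dissociate when much more dilute. You need no further experiment for that claim.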